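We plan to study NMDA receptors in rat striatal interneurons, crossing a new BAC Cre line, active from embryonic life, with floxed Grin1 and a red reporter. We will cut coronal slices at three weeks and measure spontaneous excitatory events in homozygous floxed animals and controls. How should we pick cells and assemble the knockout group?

Be careful about letting fluorescence define who received the manipulation. Coverage can vary from cell to cell, and a group containing unaffected members understates what the manipulation does. Heart researchers face this early after infarction, when a reporter misses most activated fibroblasts, probably by lagging behind the activation protein. Their two sorted groups overlap biologically.

Your equivalent would be red interneurons with working receptors, which could persuade you that the receptors hardly matter. For your rats this is only a suspicion, but there is a close precedent. In mouse hippocampal neurogliaform cells, Htr3A-Cre removes all synaptic NMDA current from only about a quarter of labelled cells, while half keep NMDA/AMPA ratios above 1. Older juveniles fare no better, and the reason is unknown. Nkx2.1-Cre gives nearly complete loss with the same allele, so neither allele nor early onset is a guarantee.

Run a pilot at three weeks. With GABA receptors blocked, measure peak AMPA current at −70 mV, then block AMPA receptors and measure NMDA current at +50 mV using the same stimulus. If loss is uniform, pool. Otherwise, classify every cell against the lowest ratio in your own matched controls, and keep escapers as within-slice controls.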